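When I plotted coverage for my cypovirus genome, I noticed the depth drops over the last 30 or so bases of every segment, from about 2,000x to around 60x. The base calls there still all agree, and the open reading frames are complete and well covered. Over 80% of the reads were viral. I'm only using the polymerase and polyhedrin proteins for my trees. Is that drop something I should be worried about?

No, that drop is normal. Fewer library fragments span the very end of a linear molecule, and random priming and read trimming thin the ends further. At 60x with agreeing calls, your consensus is well supported, and your trees use only the well-covered coding regions anyway.

Two small things will help when you write it up:

- Check whether the segments share the same short motifs at their 5' ends and at their 3' ends. Cypovirus termini are usually conserved, so a match suggests you have reached the true ends.
- If a few terminal bases seem to be missing, describe the genome as "coding-complete". RACE or adapter ligation is only worthwhile if you need the exact termini.

Go ahead and build your polymerase and polyhedrin trees.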